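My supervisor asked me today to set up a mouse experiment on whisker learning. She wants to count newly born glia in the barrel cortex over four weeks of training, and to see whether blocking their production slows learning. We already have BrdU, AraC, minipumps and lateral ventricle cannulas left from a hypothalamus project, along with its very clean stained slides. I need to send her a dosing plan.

The natural first move is to load both drugs into one pump and reuse the old protocol. But hypothalamic success tells me little about cortex. In rats, that route seems to reach mostly periventricular progenitors and to miss lateral tissue despite weeks of pumping. Many cortical glial progenitors divide locally, so I could get empty sections and normal learning without ever having touched them. Those rat observations are only qualitative, and I must check in mice.

I'll propose daily intraperitoneal BrdU for both groups across the infusion period, starting at 50 mg/kg and watching staining and body weight. The pump will carry AraC or vehicle alone.

Visible cortical cells won't prove that AraC arrives, so before training anyone's mice I'll count barrel cortex and a periventricular control region in a preliminary batch. For each, knockdown is 1 − (mean AraC count ÷ mean vehicle count). Two reductions mean we go ahead, and none means I troubleshoot delivery and dose. If only the control region responds, I'll try infusing over the cortex and verify that separately.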